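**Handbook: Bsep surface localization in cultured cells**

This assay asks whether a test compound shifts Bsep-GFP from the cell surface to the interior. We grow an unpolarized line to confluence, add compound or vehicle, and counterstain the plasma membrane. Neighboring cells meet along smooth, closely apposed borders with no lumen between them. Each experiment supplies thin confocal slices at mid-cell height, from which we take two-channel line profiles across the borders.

1. Look at what the line crosses, because this decides the readout. In liver canaliculi, a thin slice may hit lumen or microvilli, which probably makes central brightness unreliable. There, one measures at the flanking tight junctions. Our borders consist of two flat membranes pressed together, so the center always samples membrane and the ordinary center/cytoplasm ratio is appropriate.
2. Choose straight, sharply focused borders in the counterstain channel. This keeps Bsep brightness from influencing the selection.
3. Draw each line at a right angle to the border, since slanted lines broaden the peak.
4. Subtract background measured in a cell-free area, because an offset pulls ratios toward one.
5. Divide mean GFP in a narrow window on the counterstain peak by mean GFP in the cytoplasm on either side. Avoid nuclei and keep window widths fixed so that values are comparable. Internalization lowers this ratio.
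6. Average within each independent culture before comparing compound with vehicle, because borders in one dish share the same handling.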